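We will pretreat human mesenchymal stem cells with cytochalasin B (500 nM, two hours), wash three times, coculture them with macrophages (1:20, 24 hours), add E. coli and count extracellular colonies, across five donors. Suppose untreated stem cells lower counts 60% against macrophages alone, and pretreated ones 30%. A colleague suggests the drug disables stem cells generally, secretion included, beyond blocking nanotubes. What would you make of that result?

The colleague's concern has a real basis, because actin participates in vesicle traffic and cytochalasin B also inhibits glucose transport. To explain the result, however, the pretreatment would have to remove roughly half of the cells' antibacterial contribution over a day of drug-free coculture. A 500 nM dose is low compared with the several micromolar generally used to collapse the cytoskeleton, and fine, growing protrusions are more sensitive than protein synthesis or constitutive secretion. Any inhibition of glucose uptake lasts two hours and reverses quickly on washing. A large, lasting secretory failure is therefore unlikely.

Drug carried into the coculture could instead inhibit macrophage phagocytosis. Yet even if each wash left a tenth of the liquid behind, three would reduce the free concentration to roughly 0.5 nM. Drug released from the few stem cells would also be greatly diluted, leaving far too little to matter.

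Reversibility also means that nanotubes may regrow during the 24 hours, so pretreatment may delay or reduce transfer without abolishing it. That would shrink the difference between the arms, and so cannot explain it away. It does mean that the remaining benefit cannot all be assigned to secretion. Imaging the cocultures early and late would show how complete the block is.

The likeliest reading is that the stem cells improve bacterial clearance partly through actin-dependent contacts, consistent with nanotubes, and that general disablement is a poor explanation at this exposure. Counts rise from 40% to 70% of the macrophage-only value, so pretreatment removes about half of the benefit. The remainder plausibly reflects soluble factors together with surviving or regrown connections.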